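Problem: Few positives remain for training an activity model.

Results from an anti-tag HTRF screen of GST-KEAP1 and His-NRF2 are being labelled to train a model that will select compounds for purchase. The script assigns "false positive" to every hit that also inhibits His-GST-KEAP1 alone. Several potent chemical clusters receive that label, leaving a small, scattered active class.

Relabel those clusters as unresolved before training. The control contains KEAP1 and may respond to real ligands, so the model could learn to avoid the compounds you want. Run dose responses on His-GST at the control protein's concentration, with unchanged antibodies and buffer. Assign the artefact label where inhibition is comparable to the primary assay. If His-GST shows no response, measure binding to GST-free KEAP1 by SPR and confirm complex disruption before assigning an active label. The control pattern alone has unknown predictive value and may reflect aggregation or denaturation.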